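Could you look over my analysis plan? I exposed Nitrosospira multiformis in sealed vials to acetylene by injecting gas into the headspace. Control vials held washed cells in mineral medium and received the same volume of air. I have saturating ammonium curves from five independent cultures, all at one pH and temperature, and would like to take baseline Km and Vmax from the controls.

Control curves carry the effects of whatever delivered the inhibitor. With 0.1% DMSO, apparent Km and Vmax can both drop by around 10% to a third despite unchanged growth, seemingly more in your species than in Nitrosomonas europaea. Reports conflict, so compare against solvent-free curves if you ever use that carrier.

Your controls received only air, so go ahead. Fit the Michaelis–Menten equation to each culture, then average each parameter and give its 95% confidence interval. State the pH, the temperature and whether Km means total ammonium or free ammonia.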